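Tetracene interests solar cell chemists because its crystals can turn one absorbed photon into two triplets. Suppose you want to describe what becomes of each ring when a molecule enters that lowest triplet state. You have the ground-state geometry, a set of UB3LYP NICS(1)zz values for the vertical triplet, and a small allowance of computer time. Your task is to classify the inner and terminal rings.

Spend that allowance on a second opinion. In shorter acenes, UB3LYP pushes triplet values some 10 to 30 ppm toward antiaromaticity compared with full π-space CASSCF. A ring reading +10 ppm might therefore be nonaromatic, and a clean ⟨S²⟩ will not warn you.

Ideally you would use CASSCF-GIAO, but tetracene needs eighteen electrons in eighteen orbitals, which is beyond your budget. Instead, run UHF-GIAO on identical coordinates with an identical basis, because UHF tends to lean toward aromaticity. For each ring, write the two values of −σzz, taken 1 Å above its center, side by side.

Are both clearly positive? Call the ring antiaromatic. Are both clearly negative? Call it aromatic. Are they modest and on opposite sides of zero? Quote both and call it probably nonaromatic, then see whether isotropic NICS(0) and NICS(1) are also small.

The right answer need not lie between your two numbers. Nor should you subtract a standard correction. Evidence beyond the smallest acenes is thin, and the bias may fade as molecules grow.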